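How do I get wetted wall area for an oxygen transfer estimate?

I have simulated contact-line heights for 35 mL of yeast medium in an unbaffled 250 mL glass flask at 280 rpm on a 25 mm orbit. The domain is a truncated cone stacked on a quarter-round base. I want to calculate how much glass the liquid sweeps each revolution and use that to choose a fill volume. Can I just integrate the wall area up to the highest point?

Simulated contact lines are very sensitive to a kink between base and cone, and your construction has one. Despite barely changing flask volume, it can depress the crest and tail by up to roughly 15 mm, shrinking your swept area. Tuning surface tension or contact angle won't compensate.

Continue the corner, of radius r, through 90° + α, where α is the cone's angle from vertical. Attach the cone at height r(1 + sin α) and radius R − r(1 − cos α), with R the widest inner radius. Rerun, then integrate. The bias at your settings is uncertain, so check the crest against a photograph.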